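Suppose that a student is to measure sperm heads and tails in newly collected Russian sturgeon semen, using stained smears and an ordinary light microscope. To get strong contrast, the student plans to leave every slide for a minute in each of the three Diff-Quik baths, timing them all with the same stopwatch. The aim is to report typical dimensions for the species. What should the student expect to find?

**1. How will the measurements compare with the real cells?**

The heads will measure too large, because a minute per bath swells them markedly, and the tails will still be faint. The stopwatch makes the treatment consistent without removing the bias.

**2. What would a shorter schedule or a simpler stain give?**

Standard Diff-Quik timing also swells heads. Five seconds per bath avoids visible swelling but leaves tails barely visible. On unfixed cells, eosin swells heads at two minutes and outlines them poorly at five seconds, with faint tails either way. Trypan Blue shows heads well, but the student needs tails too.

**3. Which preparation should give measurable heads and tails?**

The complete Spermac protocol shows both clearly. Fix for 5 minutes, air-dry at 37 °C for 15 minutes, and stain for 1 minute apiece in A, B and C, rinsing in tap water after each. Air-dry before viewing. Since fixation may cause slight shrinkage, compare about 30 cells with unstained, unactivated ones from the same sample under phase contrast. The student should use Spermac for the report.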